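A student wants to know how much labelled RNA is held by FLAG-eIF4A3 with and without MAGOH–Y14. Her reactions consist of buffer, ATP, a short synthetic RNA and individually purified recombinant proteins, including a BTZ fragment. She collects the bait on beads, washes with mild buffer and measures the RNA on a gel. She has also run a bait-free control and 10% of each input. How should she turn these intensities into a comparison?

A pulldown band sums every route linking RNA to the beads. We can write P = C + S + B, where C is RNA held by the bait's own assembly, S is RNA recovered through splicing complexes, and B is background.

In nuclear extract, S matters because eIF4A3 can join spliceosomes without clamping onto RNA. There, one adds 1% Empigen BB, which removes that association while sparing the locked eIF4A3–MAGOH–Y14 complex without crosslinking.

These reactions contain only purified components. There are no spliceosomes, so S = 0 and C = P − B. Her mild washes are appropriate, and the ordinary calculation applies.

If the input lane gives signal I and contains a tenth of the material, the total is I ÷ 0.10. The fraction recovered is therefore 0.10 × (P − B) ÷ I.

She should calculate this with and without MAGOH–Y14, keeping bait amounts and wash times equal, and compare replicates. The difference measures the extra RNA retained when MAGOH–Y14 is present.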